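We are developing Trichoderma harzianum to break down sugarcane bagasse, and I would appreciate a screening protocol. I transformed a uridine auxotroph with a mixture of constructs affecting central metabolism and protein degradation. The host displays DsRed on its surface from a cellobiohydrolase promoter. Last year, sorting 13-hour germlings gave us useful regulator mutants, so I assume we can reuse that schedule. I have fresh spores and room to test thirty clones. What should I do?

Change the schedule so that you sort protoplasts from mycelium induced for several days. Regulators can affect the promoter early, whereas metabolism and degradation probably constrain yield only at high secretion rates. At 13 hours, your best new clones may look ordinary. Wall removal makes older cultures sortable, and in T. reesei it leaves enough displayed-reporter fluorescence to work with.

Take the parent through each stage too.

1. Start the spores in 2% glucose minimal medium at 28 °C for 24 hours.
2. Inoculate 2% microcrystalline cellulose minimal medium with one-tenth volume, and incubate at 160 rpm for 72 hours. This is the choice that matters most, so assay the broth daily and shift the harvest to when secretion is climbing fast.
3. Treat the collected hyphae with lysing enzymes at 10 mg/mL and cellulase at 1 mg/mL, in osmotic buffer at 30 °C, until the microscope shows many protoplasts.
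4. Strain away cellulose and undigested hyphae, maintain about 1 M sorbitol, and choose a low sorter pressure.
5. Gate on library events brighter than the parent. If none stand out, induce for longer.
6. Deposit about ninety of the brightest, one per well, in minimal medium containing 2% glucose and 1 M sorbitol. Plan on roughly a third recovering.
7. Shake gently at 28 °C for 96 hours, then plate 10 µL on potato dextrose agar for spores.
8. Measure flask endoglucanase after about five days of induction. Divide by mycelial protein, since leftover cellulose adds to dry weight. Use a marker-restored parent, because your auxotroph may underproduce and exaggerate gains.

The evidence is narrow and comes from another species, so first confirm that your protoplasts fluoresce above a host lacking DsRed. Brightness alone does not demonstrate secretion, and the advantage over blind picking is unmeasured, so add some unsorted transformants to the flasks.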